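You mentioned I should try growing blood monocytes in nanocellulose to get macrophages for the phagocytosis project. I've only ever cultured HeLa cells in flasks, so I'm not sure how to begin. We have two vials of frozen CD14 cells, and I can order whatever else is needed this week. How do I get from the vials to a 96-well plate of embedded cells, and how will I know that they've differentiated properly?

Start with one vial and a small pilot. Order sterile, low-endotoxin nanocellulose such as GrowDex, its cellulase, human M-CSF, low-attachment plates, wide-bore tips and pHrodo bioparticles. Use RPMI with glutamine and 10% heat-inactivated FBS. Unlike HeLa, monocytes barely divide, so you can't expand them.

Thaw quickly at 37°C, dilute slowly into 10 mL warm medium, spin at 300 g for 10 minutes and count, aiming for over 85% viability. For each mL, mix 270 µL of 1.5% gel with 530 µL medium, then gently add a million cells in 200 µL. Make 20% extra, dispense 100 µL per well and overlay with 100 µL medium, with M-CSF at 50 ng/mL throughout. Fill edge wells with PBS, and seed some cells on ordinary culture plastic as your reference and fallback.

On days 3 and 5, replace half the overlay, including fresh M-CSF. Pipette slowly, because the gel never sets and is easily sucked up.

By day 7, cells should be larger and more granular, although they may stay round in gel. Release them with cellulase and use flow cytometry to check viability and increased 25F9 and CD206 against day 0 cells. Confirm pHrodo uptake over two hours, with 10 µM cytochalasin D as the negative control. Use released cells for this, since particles penetrate the gel poorly.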